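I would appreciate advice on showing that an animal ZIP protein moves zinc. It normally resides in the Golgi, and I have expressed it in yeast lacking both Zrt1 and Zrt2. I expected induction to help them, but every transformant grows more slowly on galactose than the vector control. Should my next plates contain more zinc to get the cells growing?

The Golgi location matters here. From there, a ZIP can apparently release enough zinc to make the cytosolic level harmful, even in your mutant. Supplementation might worsen growth without telling you why. Instead, grow both strains on induction plates with and without the cell-penetrating chelator TPEN, starting at 20 µM and backing off if controls struggle. Look for the expressing cells to actually recover, beyond merely catching up with a weakened control. Zinc removal should not fix nonspecific expression toxicity, so recovery supports transport into the cytosol, though indirectly.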